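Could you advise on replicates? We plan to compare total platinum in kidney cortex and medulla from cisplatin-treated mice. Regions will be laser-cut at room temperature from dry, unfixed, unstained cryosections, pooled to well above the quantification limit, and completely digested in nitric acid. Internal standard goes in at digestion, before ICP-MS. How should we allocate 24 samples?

Tiny samples usually raise fears about sensitivity, but your pooling takes care of that. I also checked the handling that precedes your standard, because unequal losses there create a bias that no replication removes. Microdissected tissues can even swap ranks for an organic drug, probably because it breaks down or extracts incompletely.

For that to happen, the analyte needs some way to escape measurement. Yours is an element, which remains platinum whatever becomes of the molecule. No staining bath washes it away, and complete digestion leaves no residue to hold it back.

Use an ordinary paired design, then, with twelve mice each supplying one cortex pool and one medulla pool. Normalize to the volume dissected, and analyse the within-mouse log ratios with the mouse as the replicate.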